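A fly researcher would naturally assume that larvae making an inactive form of a neuron-silencing toxin behave normally. However, their attraction to pheromones can be blunted, possibly by indirect toxicity, so comparison with them understates the silenced animals' deficit. Generally, removing an agent's intended activity needn't remove all its activity.

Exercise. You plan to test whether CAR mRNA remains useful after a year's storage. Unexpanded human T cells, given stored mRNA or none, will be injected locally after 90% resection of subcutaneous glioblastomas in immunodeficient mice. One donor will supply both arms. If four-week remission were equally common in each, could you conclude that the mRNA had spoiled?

Solution. The control lacks just one function, and whatever its remaining functions achieve is hidden in the comparison. CAR-free cells match the inactive toxin, and tumor clearance matches lost attraction. Intact mRNA could thus be declared spoiled.

The larvae, though, are only partly affected, so an extra baseline group sorts matters out. These T cells can clear some 80–100% of remnants, a rough figure with no established explanation. Adding saline would expose that ceiling without lifting it.

Judge the mRNA primarily by tumor burden over days 2–8, imaging on alternate days against mock cells. Consider two doses of cells expanded for five days, for which control regression starts around day 8, and pilot the timing for any other regimen.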